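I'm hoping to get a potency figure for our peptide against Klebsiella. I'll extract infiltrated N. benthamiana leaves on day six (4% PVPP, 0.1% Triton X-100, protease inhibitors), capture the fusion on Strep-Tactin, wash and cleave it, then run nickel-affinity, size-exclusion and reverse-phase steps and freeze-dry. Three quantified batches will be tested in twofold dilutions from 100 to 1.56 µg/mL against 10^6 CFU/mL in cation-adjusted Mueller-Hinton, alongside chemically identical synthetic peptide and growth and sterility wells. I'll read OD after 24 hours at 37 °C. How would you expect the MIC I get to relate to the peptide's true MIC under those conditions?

The thing that could flatter your peptide is antibacterial material from the leaf, such as phenolics or alkaloids. But PVPP binds much of the phenolic load, and anything left would have to follow the peptide through two affinity steps, size exclusion and reverse phase. Even a 5% contaminant would reach only about 5 µg/mL in your top well, far below where such compounds generally inhibit Klebsiella. The synthetic peptide also gives you a comparison that has never seen a leaf.

So, provided it falls within your dilution range, I'd expect your MIC to match the true value to about one twofold dilution, with the three batches and the synthetic peptide agreeing equally closely.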